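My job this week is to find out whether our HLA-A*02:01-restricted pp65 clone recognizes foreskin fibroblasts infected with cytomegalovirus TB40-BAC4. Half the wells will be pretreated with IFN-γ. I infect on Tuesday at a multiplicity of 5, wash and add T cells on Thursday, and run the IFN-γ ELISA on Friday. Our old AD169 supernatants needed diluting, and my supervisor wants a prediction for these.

I will tell her that both halves could read as background. Having US2, US3 and US6 gone is no guarantee, because US11 seems to be enough unless pp65 floods in, as it probably does with AD169. Our old values therefore cannot set my expectations. I will load these supernatants neat, beside uninfected, peptide and AD169 controls. A blank would speak only for this design, since labs report conflicting outcomes and engineered T cells present throughout infection can respond. To check ours, I will separately try earlier addition, another dose and other effectors.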